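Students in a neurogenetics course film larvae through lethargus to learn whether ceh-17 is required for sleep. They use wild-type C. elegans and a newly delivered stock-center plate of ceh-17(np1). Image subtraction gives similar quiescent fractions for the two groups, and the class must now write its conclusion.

Simply comparing the two averages confounds ceh-17 with everything else the stock carries.

**1. What else does it carry?**

It carries fln-2(ot611). This allele or another background variant conceals the mutant's reduced quiescence.

**2. How can the class uncover the deficit?**

They should genotype fln-2 in every parent, outcross to verified wild type, select np1 animals lacking ot611, and film them beside both original strains.

**3. What can today's videos reveal?**

Students can test whether longer motion bouts precede longer sleep bouts, accounting for repeated measurements per worm. Stock and outcrossed mutants both have a weakened relationship.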